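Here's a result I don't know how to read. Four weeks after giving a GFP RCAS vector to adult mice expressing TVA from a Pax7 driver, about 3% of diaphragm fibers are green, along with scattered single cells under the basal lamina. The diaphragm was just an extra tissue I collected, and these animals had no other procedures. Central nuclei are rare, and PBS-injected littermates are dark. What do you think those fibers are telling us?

Most likely, they are recording satellite cells fusing into existing fibers during normal upkeep. Adult fibers don't express Pax7, so the virus should enter satellite cells, presumably your sublaminar singles, which then bring GFP along when they fuse. This happens in uninjured adult muscle, with the diaphragm among the more active sites, and the scarcity of central nuclei argues against much regeneration.

It also suggests that you transduced satellite cells without an injury, which could be useful. RCAS favors dividing cells, but avian retroviruses of this family can infect nondividing cells to some extent, and repeated intravenous doses can label enough satellite cells to score in undamaged muscle. That doesn't work in every setup, so confirm it in yours. A four-week endpoint can't tell you whether your cells were resting or cycling at the time.

I'd check these in order:

1. Confirm the signal and the cells. Stain existing sections for GFP, Pax7 and laminin, adding Ki67 or MyoD on adjacent ones. Nearly all green singles should be Pax7-positive and lack both if they are resting stem cells. Your dark PBS controls already make autofluorescence unlikely.

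2. Look for local damage. Scattered green fibers favor routine fusion, whereas clusters with embryonic myosin or macrophages suggest repair. Check the abdominal surface particularly if you injected intraperitoneally.

3. Test for direct fiber infection. Harvest three or four mice each at three to five days, four weeks and eight weeks. Single cells appearing first, with fibers accumulating later, supports fusion. Many green fibers at the outset would make me look for TVA on fibers. Include virus-injected, TVA-negative littermates, since PBS doesn't test receptor dependence.

4. Ask whether division was needed. Give the early group continuous EdU from just before injection until harvest. Green, Pax7-positive, EdU-negative cells would support infection during quiescence.

Don't read 3% as a fusion rate, because only some satellite cells were labeled and GFP spreads along a fiber from the donated nucleus. Report it alongside the percentage of Pax7 cells that are green, and score any limb muscle you saved the same way.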